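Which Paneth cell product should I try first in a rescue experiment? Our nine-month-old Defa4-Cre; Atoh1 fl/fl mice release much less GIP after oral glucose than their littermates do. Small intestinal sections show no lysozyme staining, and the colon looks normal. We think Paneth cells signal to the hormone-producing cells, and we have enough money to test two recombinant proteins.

Count chromogranin A-positive and GIP-positive cells in the upper small intestine against littermates before buying anything, and stain for MUC2 too. Enteroendocrine and goblet cells also require Atoh1, and older mice of this cross can lose them along with Paneth cells. The colon is spared, so its appearance offers no reassurance. Your mice may simply lack the cells that make GIP.

Evidence on timing and extent is thin, so check your own sections. Pursue a rescue only if the defect also appears in young mutants with verified normal endocrine and goblet counts.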